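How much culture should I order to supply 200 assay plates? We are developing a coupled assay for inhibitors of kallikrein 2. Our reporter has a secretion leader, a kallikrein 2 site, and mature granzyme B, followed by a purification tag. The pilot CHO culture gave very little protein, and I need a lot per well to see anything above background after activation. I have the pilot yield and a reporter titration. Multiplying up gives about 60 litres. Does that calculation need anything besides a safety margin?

Hold the order until you have tested one more construct. Both inputs to your estimate, yield and protein needed per well, may reflect a fixable scaffold problem. A zymogen carrying only the new site can express badly and give little or no activity even when the site is good. A larger culture would just supply more of that material.

1. Add trypsinogen's acidic, enterokinase-cleavable propeptide between the leader and your existing site. It can help granzyme B despite coming from another enzyme. Keep the tag at the C-terminus, and ensure that kallikrein cleavage exposes the precise mature N-terminus.
2. Run small cultures of both designs together. Measure milligrams per litre and activated activity per milligram independently, since a milligram of protein may contain little activatable zymogen. The benefit is established only narrowly, with a prostate-specific antigen site, so budget on what you measure.
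3. Sample reactions with and without kallikrein for at least a day. Granzyme reporters can take that long to plateau. The activated enzyme can last for weeks, so do not shorten the incubation on an assumption of self-digestion.
4. Calculate the window as Vmax after activation divided by Vmax without activation. A few tens is a reasonable hope, with Km largely unchanged.
5. Use an immunoblot to show that the propeptide leaves, and N-terminal sequencing to show where the cut falls.
6. Test other proteases in your reagents. In particular, ask whether your kallikrein was activated with enterokinase. Any carryover could switch on the new reporter, even though it cuts upstream of your site, so you would need an enterokinase-free supply.

Now titrate the better reporter under conditions where signal is proportional to kallikrein activity. Litres required equal the number of wells times milligrams per well, divided by purified milligrams per litre. Add your margin to that figure. Improvements in yield and specific activity multiply, so the order could shrink considerably.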